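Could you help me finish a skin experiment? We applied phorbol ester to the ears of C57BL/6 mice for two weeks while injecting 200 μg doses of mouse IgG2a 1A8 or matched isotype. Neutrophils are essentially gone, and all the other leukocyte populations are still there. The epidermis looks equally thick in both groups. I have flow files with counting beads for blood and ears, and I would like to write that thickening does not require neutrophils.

Find out whether monocytes increased before you write that. Your antibody can eliminate neutrophils while raising monocytes in blood and inflamed skin. Confirming that other cells survived misses this, and the additional cells might be maintaining the thickening.

Reopen the files and ignore Ly6G, which the injected antibody masks. Within live CD45+ CD11b+ cells, take neutrophils as Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Take monocytes as CD115-positive in blood and Ly6C-high in skin. Convert both to cells per microliter and per ear, then calculate treated-to-isotype ratios with confidence intervals.

If monocytes are convincingly stable and neutrophil loss was sustained, your reading stands. If they rose, repeat with rat 1A8 and its own inflamed isotype group. Count both populations again, since rat antibody often depletes poorly in C57BL/6 mice and is not guaranteed to spare monocytes.

Unchanged thickening under both regimens supports your claim, provided ear neutrophils fell substantially. Reduced thickening with rat antibody alone suggests compensation. Evidence for the rise rests on small groups, and compensation is unproven, so let your counts decide.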